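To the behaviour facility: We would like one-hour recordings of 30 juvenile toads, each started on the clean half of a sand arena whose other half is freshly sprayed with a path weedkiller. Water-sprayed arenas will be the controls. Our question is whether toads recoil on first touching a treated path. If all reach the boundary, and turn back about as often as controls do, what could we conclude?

Reply: A negative result from a brief observation always makes us ask whether the response had time to develop, since late responders get counted as failures. Blood-brain barrier layers grown from mouse stem cells, for unknown reasons, take a week to seal and look leaky on the two-day schedule used for human ones. Toads can likewise split their first hour evenly on ground that they avoid over a day, however densely they are tracked.

That error requires the behaviour of interest to fall after the recording ends. Yours happens at first touch, which you would have on film for every animal, and short tests suit such questions. Book the hour as planned. You could report no detectable recoil on initial contact, giving the difference from controls with its confidence interval.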